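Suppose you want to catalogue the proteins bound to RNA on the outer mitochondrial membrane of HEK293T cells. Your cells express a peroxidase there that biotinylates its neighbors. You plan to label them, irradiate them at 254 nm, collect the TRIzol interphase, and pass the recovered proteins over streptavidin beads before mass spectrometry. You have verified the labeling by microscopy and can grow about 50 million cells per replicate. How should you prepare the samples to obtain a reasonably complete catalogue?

Replace the irradiation with mild formaldehyde fixation, which recovers much more protein. UV probably links only a small fraction of bound protein molecules. A few links can carry a transcript to the interphase, so RNA recovery can look excellent while little protein remains for the beads.

1. Complete the peroxidase labeling first, because prior fixation degrades spatial specificity.
2. Fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature. Quench with 125 mM glycine for 5 minutes.
3. Lyse about 50 million cells in 1 mL TRIzol, add 200 µL chloroform, centrifuge, and keep the interphase. Perform three separations in total.
4. Precipitate with methanol and resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS. Heat at 95 °C for 20 minutes.
5. Cool and digest with 2 µg RNase A/T1 for two hours at 37 °C, then add another 2 µg overnight.
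6. Separate again, precipitate the released proteins from the organic phase, and proceed to streptavidin enrichment.

Before scaling up, blot equal fractions of formaldehyde, UV (400 mJ/cm²), uncrosslinked and no-RNase preparations to measure your own gain. Recovery of hnRNP C and SRSF1 should depend on RNase, while histone H3 and actin should be excluded.

In the proteomic analysis, choose cutoffs that maximize the true-positive rate minus the false-positive rate on reference lists. Remove glycoproteins, which reach the interphase without RNA. Filter gently against the uncrosslinked control, because proteins with RNA recognition motifs can be recovered without crosslinking.

Formaldehyde can capture indirect partners, so confirm important hits with UV. The evidence for selectivity comes from a few markers in HEK293T cells and does not establish equal purity across the proteome, in tissues, or with stronger fixation.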